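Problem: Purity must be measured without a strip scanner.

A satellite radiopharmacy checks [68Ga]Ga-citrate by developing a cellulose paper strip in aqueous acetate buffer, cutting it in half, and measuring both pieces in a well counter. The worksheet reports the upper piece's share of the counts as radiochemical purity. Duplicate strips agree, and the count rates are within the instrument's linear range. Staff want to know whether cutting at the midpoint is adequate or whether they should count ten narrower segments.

Likely fault: The support matters more than the number of cuts. With this buffer, paper can leave some free gallium near Rf 0.2 and carry the remainder to about 0.95, together with the product. That remainder inflates the purity however finely you cut, and duplicates can agree while sharing the error.

Check: Develop generator eluate by itself and count the pieces. Net activity in the upper piece would be mistaken for product in a batch. Findings are mixed across laboratories, so test your own materials.

Remedy:

1. Replace the paper with iTLC-SG, keeping an aqueous buffer of about 0.1 M each of sodium acetate and acetic acid. Free gallium then runs near Rf 0.1 and citrate near 0.9.
2. Confirm with segmented control strips that eluate stays near the origin and product reaches the upper region.
3. Cut routine strips at Rf 0.5. Subtract background, correct to a common time, and calculate purity (%) = 100 × upper / (upper + lower).
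4. Run another iTLC-SG strip in acid-citrate-dextrose solution A. Colloid (%) = 100 × origin counts / total counts. Do not deduct this from the purity, since the first strip's lower piece should already contain it.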